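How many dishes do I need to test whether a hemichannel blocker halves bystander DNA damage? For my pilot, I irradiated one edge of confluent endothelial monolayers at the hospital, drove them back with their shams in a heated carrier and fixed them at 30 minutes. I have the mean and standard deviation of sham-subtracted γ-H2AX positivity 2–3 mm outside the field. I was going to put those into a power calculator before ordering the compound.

Repeat the pilot without the drive before choosing a number. The response you hope to halve is probably underestimated. Bystander cells appear to regenerate the signal locally, and agitation likely washes their messengers into the bulk medium. Transport could thus suppress the very relay your blocker targets, and shams have no such signal to lose.

Keep dishes warm and still at the hospital, with no medium change, and fix them there at 30 minutes. Include a driven group, with separate shams for each condition. Over 2–3 mm, calculate the percentage of positive nuclei minus the matched sham percentage. Stationary excess minus driven excess estimates your bias. Evidence for the effect is sparse, so no standard multiplier can rescue the old pilot.

Then let Δ be half the stationary excess and s its standard deviation across independent replicates. For 80% power at two-sided 5% significance, you need roughly 16s²/Δ² replicates per group, and slightly more if that number is small. In the main experiment, add blocker or vehicle before irradiation and leave everything motionless until fixation.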